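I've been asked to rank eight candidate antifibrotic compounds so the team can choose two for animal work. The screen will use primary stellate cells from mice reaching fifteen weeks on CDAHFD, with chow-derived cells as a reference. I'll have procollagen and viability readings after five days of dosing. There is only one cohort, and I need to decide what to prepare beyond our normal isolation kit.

My ranking depends on having clean cells for five days. Bacteria could kill cells or shift procollagen output, and I might blame or credit a compound for it. Our normal kit is a poor bet, because CDAHFD stellate isolations without antibiotics are consistently contaminated even where chow isolations stay clean. That comes from one facility, but I should expect it here.

I'll leave the first EGTA perfusion alone, then add penicillin to 200 U/mL, streptomycin to 200 µg/mL and gentamicin to 70 µg/mL in every buffer from digestion onward. I'll also filter the enzymes and sterilize the tubing. The chow reference gets identical treatment, since I can't assume the antibiotics leave cells unchanged.

Is this sure to work? No. It reduces contamination, but it doesn't guarantee sterile cells. I need to look at each preparation before dosing and at the plates daily, and keep contaminated wells out of the ranking.

With no spare cohort, I'm ordering all three antibiotics now and using them on every liver.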